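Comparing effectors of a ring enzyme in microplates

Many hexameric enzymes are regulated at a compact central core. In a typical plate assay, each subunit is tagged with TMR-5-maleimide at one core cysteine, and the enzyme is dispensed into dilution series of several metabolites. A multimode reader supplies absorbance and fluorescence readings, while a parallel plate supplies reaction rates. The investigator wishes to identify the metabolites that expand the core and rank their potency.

Score expansion by fluorescence anisotropy in paired wells of lightly and heavily labeled enzyme. Neighboring rhodamines depolarize each other's emission through homo-FRET (R0 about 44 Å), and expansion relieves that depolarization.

Scoring by loss of the 520 nm H-dimer band could discard the very metabolites being sought. A compact core can pin short-tethered dyes in orientations unsuitable for stacking, so an effector that loosens it may intensify the band.

1. Label one stock to 0.05–0.1 dye per subunit and another to 0.4–0.6. The proportion of hexamers with k dyes is C(6,k)p^k(1−p)^(6−k). Roughly nine in ten labeled rings hold one dye at p = 0.05, and a similar share hold several at p = 0.5.
2. Run every dilution series with both stocks. Read A520/A554, mean emission wavelength and r = (Iparallel − G·Iperpendicular)/(Iparallel + 2G·Iperpendicular). Set G with a standard of known anisotropy, since the cuvette relation G = IHV/IHH requires right-angle optics.
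3. Require nearly constant readings from the light stock, which exposes metabolites acting on the dye itself. Then subtract the heavy stock's r from the light stock's. A shrinking difference marks a candidate.
4. Take candidates to a time-resolved fluorometer. Accept them only if mean lifetime is independent of stock and dose, since quenchers and dark dimers can inflate r.
5. Describe the anisotropy decays with two exponentials, using one slow tumbling time for both stocks at each dose. Unresolved rapid transfer appears as a deficit at time zero.
6. Obtain each readout's midpoint from its own sigmoid and compare it with the rate data. Rank by anisotropy, leaving distances aside unless dimers and mixed occupancy are modeled.

Increased stacking on opening is documented only narrowly, and its cause remains a hypothesis. A mobile site, longer linker or very wide expansion may reduce stacking instead. Include wells of known compact and expanded enzyme to orient the absorbance signal.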